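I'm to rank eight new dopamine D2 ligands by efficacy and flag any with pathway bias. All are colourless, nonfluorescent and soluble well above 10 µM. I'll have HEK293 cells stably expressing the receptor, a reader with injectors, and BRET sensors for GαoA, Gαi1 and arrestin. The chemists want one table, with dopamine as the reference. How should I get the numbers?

Most people would worry about compounds disturbing the optics, but colourless, nonfluorescent, soluble ones are unlikely to.

What matters more is that I'd be inferring the strength of an event from something downstream of it. If that later step fills up early, strong and weak inputs give the same answer. I remember that worm mutants with a partly defective nuclear lamina can look normal by detergent extraction, possibly because their remaining phosphorylation is enough for that particular test.

My easily satisfied test would be GαoA. In the simplest model, the plateau is τ/(1 + τ), where τ is efficacy, so efficacies of 10 and 100 give 91% and 99%. I could report eight full agonists, then call them biased when their arrestin curves fell short.

Even very weak D2 agonists can equal dopamine at GαoA, so I'll expect full-height curves there. Since other labs' results are mixed, I'll check whether aripiprazole reaches that ceiling too, and whether dopamine is much more potent at GαoA than at Gαi1. The ranking will come from Gαi1 and arrestin, with everything read at ten minutes and GRK2 levels held steady. For bias, I'll fit the operational model globally, subtract dopamine's log(τ/KA) from each ligand's, and flag only significant differences between pathways.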